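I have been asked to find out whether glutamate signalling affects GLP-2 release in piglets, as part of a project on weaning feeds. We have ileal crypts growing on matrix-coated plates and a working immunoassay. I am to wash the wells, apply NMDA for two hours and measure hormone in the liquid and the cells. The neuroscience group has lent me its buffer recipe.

My readings will come from whichever crypts survive washing and stay attached. Neuronal buffers often omit Mg²⁺ to unblock NMDA receptors, but established crypts can lift rapidly without it, even with calcium present. That would cost me signal and could inflate percentage release. The GLUTag line's tolerance tells me nothing here.

I will keep 1.2 mM Mg²⁺ in washes and stimulations, lowering it for stimulation only if spare wells retain their crypts through a full rehearsal. The warning rests on one laboratory's observation, so I will count the same fields before and afterwards.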